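It is easy to assume that glucose missing from a Burkholderia culture has been eaten. Yet these bacteria convert much of it to gluconate, which stays in the medium, invisible to glucose assays. Disappearance therefore overstates uptake.

Similarly, magnetic resonance scans tend to overstate fat in germ-free mice, because the contents of an enlarged gut pouch are partly scored as fat. In both cases, several things feed one number and one gets the credit.

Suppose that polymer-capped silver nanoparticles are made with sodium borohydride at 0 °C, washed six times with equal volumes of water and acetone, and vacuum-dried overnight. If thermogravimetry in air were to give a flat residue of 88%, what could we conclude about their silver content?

This number also pools whatever the method cannot tell apart, so any second contributor inflates it.

| Total | Credited to | Also includes |
|---|---|---|
| Glucose lost | Uptake | Conversion |
| Fat signal | Fat | Gut contents |
| Residue | Silver | Any heat-stable salt |

Reporting 88% would risk underdosing every later experiment.

Conclude only that silver is at most 88%. Borohydride yields sodium borate, which can dissolve and come down again with each water/acetone wash. Heating removes its water but leaves the salt, so flatness proves nothing about purity. For the real fraction, digest weighed powder in nitric acid and measure silver by plasma emission spectroscopy. Agreement supports a pure silver residue, while a shortfall calls for boron and sodium analysis.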